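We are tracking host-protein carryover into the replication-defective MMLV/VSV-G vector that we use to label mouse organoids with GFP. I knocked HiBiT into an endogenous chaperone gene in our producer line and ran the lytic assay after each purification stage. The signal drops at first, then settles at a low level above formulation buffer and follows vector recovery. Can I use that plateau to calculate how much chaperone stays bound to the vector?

Light in these wells can come from the reagent alone, from tagged chaperone, and from the vector particles, which can give lytic signal without HiBiT. Buffer accounts only for the first. As purification removes free chaperone, particle background could leave exactly the plateau you describe.

Use your unedited parental line to make three independent vector batches alongside the knock-in batches, and purify them identically. At each stage, measure p30 and read both kinds on a shared plate with buffer and standards, without dilution and after 10-fold and 100-fold dilution.

Deduct buffer and stay within the linear range. The chaperone signal is then the knock-in reading − parental reading × (knock-in p30 input/parental p30 input). Convert it to an amount only if it clears three standard deviations of the parental batches at matching input, and confirm a slim excess by blotting for the chaperone.

If it does not clear that threshold, the chaperone is undetected above particle background. Some may remain, but the plateau cannot tell you how much.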